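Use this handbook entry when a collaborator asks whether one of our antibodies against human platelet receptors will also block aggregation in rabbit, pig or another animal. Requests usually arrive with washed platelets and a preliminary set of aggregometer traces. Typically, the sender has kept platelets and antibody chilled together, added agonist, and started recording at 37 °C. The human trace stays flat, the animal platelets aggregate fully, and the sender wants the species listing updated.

1. Incubate platelets with antibody at 37 °C before adding any agonist, starting with 30 minutes. An animal receptor that binds slowly may stay unoccupied in the cold, allowing irreversible aggregation to outrun the antibody.
2. Run both species this way and by the sender's chilled procedure. A working human control validates the antibody, but not the binding conditions for another species.
3. Give each temperature agonist-free controls, with and without antibody, and an agonist-only control. Temperature changes can themselves activate platelets, and samples that deteriorate when warm cannot be judged this way.
4. Measure binding before stimulation, by flow cytometry for intact platelets or native gel shift for extracted receptor. Warming has little direct evidence behind it, so confirm that binding and inhibition improve together.
5. If blocking is incomplete, allow more time until binding levels off, then add more antibody. Time cannot compensate for weak equilibrium binding, and neither change replaces a missing epitope.
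6. List the species with the dose, time and temperature used. Mark cold-only negatives as inconclusive, so that nobody discards a usable antibody.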